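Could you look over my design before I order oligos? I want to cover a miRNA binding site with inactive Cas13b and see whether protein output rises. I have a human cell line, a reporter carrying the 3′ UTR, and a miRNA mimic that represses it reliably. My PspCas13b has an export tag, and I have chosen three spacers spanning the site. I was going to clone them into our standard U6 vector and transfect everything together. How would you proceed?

I would express those guides from a U1 cassette. Shielding happens in the cytoplasm, and U6 guides remain largely nuclear however well the protein is exported. You could therefore see little protection from a good spacer. U1 guides get capped and exported.

Assemble these parts in order:

1. Begin with roughly 400 bp of the human U1 promoter.
2. Use adenosine as the first transcribed base.
3. Add the 30-nucleotide spacer and then the direct repeat. Retain none of the snRNA body, including stem-loop 4 and the Sm site, which would send the guide back to the nucleus.
4. Preserve the native downstream region of about ten nucleotides.
5. End with the U1 3′ box in place of a terminator or polyadenylation signal.

Confirm first that each spacer supports knockdown with active Cas13b. Then use your inactive protein with the mimic, running U1 and U6 versions side by side, each with its own non-targeting guide. Protection from endogenous miRNAs is untested, so repeat that comparison if you later drop the mimic.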